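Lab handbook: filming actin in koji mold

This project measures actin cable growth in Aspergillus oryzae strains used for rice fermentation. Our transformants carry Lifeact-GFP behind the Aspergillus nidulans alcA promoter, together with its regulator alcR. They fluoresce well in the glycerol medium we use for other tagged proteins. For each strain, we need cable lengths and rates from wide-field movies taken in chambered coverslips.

The detail that matters is the pairing of Lifeact with alcA on glycerol. In A. nidulans, this medium suits GFP-tropomyosin but yields enough Lifeact to slow cable growth around sixfold, without reducing colony size. Switching to 2% threonine plus 0.01% glucose largely relieves the effect. That recipe is only lightly supported even there, so treat it as a starting point for koji mold.

1. **Prepare minimal medium with 2% threonine and 0.01% glucose.** Threonine induces alcA and glucose represses it. In A. nidulans, the balance gives visible cables at lower expression than glycerol.
2. **Set up neighboring wells with somewhat more and less glucose.** Each species and copy number needs calibration. As a guide, A. nidulans loses nearly all signal at 0.1%, and develops swollen tips and stable meshes with none.
3. **Grow overnight at 28°C, standardizing spore number, volume and timing.** Hyphae consume glucose, which may shift expression.
4. **Image in the growth medium and select the faintest well with traceable cables.** Less Lifeact means less interference.
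5. **Film for 30–60 s at five to ten frames per second.** Individual growth phases can last only seconds.
6. **Divide length change by duration for each growing or shrinking phase, and note length before disassembly.** Report the two rates separately, using only cables in focus, since leaving the focal plane mimics shortening.
7. **Increase glucose slightly if cables are long, tangled or sluggish.** These signs suggest too much probe. The A. nidulans ranges of 2–5 µm and 0.4–0.6 µm/s offer only rough orientation here.
8. **Compare with GFP-tropomyosin in another strain if you can.** In a shared cell, Lifeact would distort what both markers report. Begin calibrating an alcA-driven reference on 2% glycerol, because the mixture may leave it too faint.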